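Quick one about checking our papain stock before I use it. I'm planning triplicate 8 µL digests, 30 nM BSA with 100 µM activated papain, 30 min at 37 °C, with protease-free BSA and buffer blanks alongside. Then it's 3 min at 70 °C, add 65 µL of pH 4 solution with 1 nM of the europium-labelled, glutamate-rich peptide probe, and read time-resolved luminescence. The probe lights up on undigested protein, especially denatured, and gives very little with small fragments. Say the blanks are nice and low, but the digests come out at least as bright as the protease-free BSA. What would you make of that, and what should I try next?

That result wouldn't mean your papain is inactive, because the probe would most likely be reporting the papain itself. At 100 µM against 30 nM BSA, you have roughly a thousand times more enzyme than substrate by mass. Papain is also positively charged at pH 4, so it should bind a glutamate-rich probe. Even a weak response to that much protein could hide complete BSA digestion, and buffer blanks wouldn't reveal it.

Run a papain dilution series down to about 1 nM, with and without BSA, keeping the activator and heating identical. Choose concentrations where papain alone reads near the blank, and look for loss of BSA signal there, digesting longer if necessary.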